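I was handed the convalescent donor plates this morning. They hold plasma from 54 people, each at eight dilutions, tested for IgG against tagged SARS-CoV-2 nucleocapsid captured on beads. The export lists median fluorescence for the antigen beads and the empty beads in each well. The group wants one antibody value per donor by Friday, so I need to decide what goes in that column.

My habit is to report EC50s, but each marks only its own curve's midpoint and discards height. These donors could plateau orders of magnitude apart, in which case I would overrate the low curves. I'll overlay everything unscaled first. If the tops differ widely, I'll subtract the empty beads and report area under the curve over one common log-dilution range. I'll also calculate log(antigen/empty) at 1/100, since nearly flat signals can still separate donors. Support across platforms is thin, so I'll check both rankings against an independent quantitative assay.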